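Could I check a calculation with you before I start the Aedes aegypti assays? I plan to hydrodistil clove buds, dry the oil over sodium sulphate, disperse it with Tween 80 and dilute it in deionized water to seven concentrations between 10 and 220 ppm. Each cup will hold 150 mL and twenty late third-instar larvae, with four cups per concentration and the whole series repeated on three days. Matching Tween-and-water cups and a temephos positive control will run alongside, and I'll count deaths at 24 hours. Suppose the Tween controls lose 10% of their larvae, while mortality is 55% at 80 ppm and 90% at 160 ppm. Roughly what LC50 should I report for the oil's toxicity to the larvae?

The Tween controls lose 10%, so we first need to remove that background with Abbott's correction, which is appropriate at this level. Corrected mortality is (observed − control)/(100 − control). At 80 ppm that gives (55 − 10)/90, or 50%, and at 160 ppm it gives (90 − 10)/90, or about 89%.

Before attributing those deaths to toxicity, I wonder about the deionized water, since it has no buffering and the Tween cups wouldn't reproduce any acidity from the oil. Could the pH fall enough to kill larvae? Clove oil is mostly eugenol, a phenol with a pKa near 10. Even treating your top dose of 220 ppm as pure eugenol gives only about 1.3 mM, which alone would bring pure water to roughly pH 6.5. Dissolved carbon dioxide from the air does more than that. Aedes aegypti larvae can develop at around pH 4, and reaching even that would take about 0.1 mM of free hydrogen ions, far more than eugenol or the traces of acid in a distilled, dried oil would supply. So acidity won't account for the kill.

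That leaves a simple calculation. Your corrected 50% falls right on a tested concentration, and the rise to 89% at twice the dose is a sensible dose response. With 240 larvae per concentration across the three days, the midpoint should be reasonably well defined. For the write-up, fit all seven concentrations by probit or logit regression, allowing for control mortality and variation between days, to get the slope and 95% confidence limits. The fitted value may shift a little with the other five points.

On these figures, report a 24-hour LC50 of about 80 ppm, corrected for control mortality.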